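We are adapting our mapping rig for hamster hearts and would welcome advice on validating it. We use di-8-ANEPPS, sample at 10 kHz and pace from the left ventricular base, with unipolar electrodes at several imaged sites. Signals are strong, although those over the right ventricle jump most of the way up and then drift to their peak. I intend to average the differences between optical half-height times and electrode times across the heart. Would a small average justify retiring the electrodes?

The jump followed by a drift is what catches my attention. In mice, that shape probably comes from later septal activation seen through the thin right wall. It raises the peak and delays half-height timing by around 2 ms. Your overall average could bury such an error among accurate left ventricular sites.

1. With minimal filtering, map where upstrokes are uniform, begin with a slow foot or end with that drift.
2. Give every site a second time, taken at its Savitzky–Golay derivative maximum. Use the smallest window that keeps the maximum stable, confirm that it lies on the jump, and map the gap between the two times.
3. For each criterion, subtract each electrode's steepest downstroke time from the mean of its neighboring optical times.
4. Tabulate these errors separately by ventricle and shape. Uniform rises should agree closely with the electrodes.

Retiming may only halve the error. The mouse evidence is sparse and hamsters may differ, so let your table decide. Keep the electrodes for any claim about a 1–2 ms lag where the drift appears.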